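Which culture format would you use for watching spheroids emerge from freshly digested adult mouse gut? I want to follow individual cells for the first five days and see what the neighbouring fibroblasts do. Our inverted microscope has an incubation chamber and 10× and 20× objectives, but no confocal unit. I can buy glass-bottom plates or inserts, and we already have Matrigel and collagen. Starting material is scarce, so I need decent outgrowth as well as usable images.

I'd use a thin Matrigel sandwich on a glass-bottom plate, letting the cells attach before covering them. Adult small intestinal wall digests give spheroids much more reliably this way than when mixed into gel. Epithelium and fibroblasts also settle into nearly one plane, which suits widefield imaging and keeps them close enough to interact.

1. Spread about 40 to 50 µL of cold Matrigel per cm² and set it for 20 minutes at 37°C. Check that your 20× can focus through it.
2. Seed single cells and small clumps in liquid EGF/Noggin/R-spondin medium at two densities, say 20,000 and 60,000 per cm². Small wells conserve material.
3. After an hour at 37°C, gently remove the liquid, cover with about 50 µL of Matrigel per cm² and let it set.
4. Add the same medium plus 10 µM Y-27632 for the first two days, then switch to basal medium. Y-27632 changes fibroblast shape and movement, so keep its use consistent.
5. Take phase images at 10× every 15 minutes, with three to five focal planes. Tile widely, because founders are rare and you can trace them backwards. Allow extra time, as cysts may not be obvious until day six.
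6. Fill spare wells with PBS to limit evaporation, and feed gently every two days.

If cells flatten onto the glass, thicken the bed. Collagen is better for studying fibroblast traction but encourages epithelial monolayers, and inserts image poorly.

Thin beds may affect yield, so keep one well with a bed twice as thick in the ordinary incubator as a growth control. Finish by staining for EpCAM and PDGFRα to confirm what you tracked.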